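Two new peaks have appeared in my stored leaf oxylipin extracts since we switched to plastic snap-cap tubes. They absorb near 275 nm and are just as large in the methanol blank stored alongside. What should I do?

The peaks are almost certainly additives leaching from the tubes, since they are just as large in the blank.

1. Confirm by leaving fresh methanol overnight in a snap-cap tube and in glass, then injecting both. If both show the peaks, check the solvent, tips and injector.
2. Move the extracts to amber glass vials with PTFE-lined caps and store under nitrogen, ideally at −80°C.
3. Keep your existing data if the peaks are resolved from your analytes. Check ketodienes and conjugated trienes particularly, as they absorb at 270 to 280 nm.
4. If they overlap, adjust the gradient or use LC-MS/MS with internal standards. Blank subtraction is unreliable because leaching varies between tubes.

Where plastic is unavoidable, use methanol-rinsed, uncoloured polypropylene and keep contact brief.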